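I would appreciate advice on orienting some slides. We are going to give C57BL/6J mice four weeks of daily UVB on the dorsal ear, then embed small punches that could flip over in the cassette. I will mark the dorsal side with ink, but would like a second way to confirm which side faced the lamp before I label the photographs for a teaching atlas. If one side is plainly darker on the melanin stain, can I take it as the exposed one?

Yes, you can. After repeated dorsal UVB in this strain, the exposed face is the more pigmented one.

There is trouble with comparing faces when someone uses the gap to say how much dermal melanin UVB added. The shaded dermis falls below the level found in unirradiated mice, so the gap overstates the increase, and separate control animals are needed to measure it. Your labels claim no size of increase. You only need to know which side is darker, and the rise on one face and the fall on the other both point you to the same side.

I would ink the dorsal surface at collection, as you intend, and cut sections that show both faces with the cartilage between them. View the two faces in the same section under the same illumination, and confirm that the darker one carries the ink. You need no extra animals for this purpose. Label the darker face “UVB-exposed” and the paler face “shaded”, and go ahead with the photographs.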